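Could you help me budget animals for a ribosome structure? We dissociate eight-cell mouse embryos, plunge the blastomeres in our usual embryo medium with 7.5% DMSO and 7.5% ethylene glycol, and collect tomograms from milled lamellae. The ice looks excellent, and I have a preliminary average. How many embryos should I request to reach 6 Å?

Fix the medium before budgeting. Your dose suits whole embryos, and the excess weakens contrast and alignment, probably inflating the particle requirement. These isolated cells vitrify in 2.33% of each agent, although 1.75% is insufficient. Equilibrate for three minutes at 1.75% each, then three at 2.33%, and plunge. Confirm vitrification on your freezer.

From the new data, plot 1/d² against ln N, with d the resolution and N the particle count. Extrapolate to 6 Å and divide the required N by your usable particles per embryo.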